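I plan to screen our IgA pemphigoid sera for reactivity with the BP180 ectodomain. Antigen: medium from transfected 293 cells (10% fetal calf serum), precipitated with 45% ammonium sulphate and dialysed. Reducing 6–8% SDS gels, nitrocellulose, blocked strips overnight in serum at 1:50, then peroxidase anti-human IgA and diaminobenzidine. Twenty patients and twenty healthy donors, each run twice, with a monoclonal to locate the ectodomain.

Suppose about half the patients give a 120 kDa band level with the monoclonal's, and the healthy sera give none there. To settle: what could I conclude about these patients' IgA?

The ectodomain begins as a soluble, glycosylated collagenous trimer released into medium that contains far more calf protein than BP180. Ammonium sulphate brings it down with globulins and some 293 cell products, while most albumin stays dissolved. After dialysis it meets SDS and reductant, separates into chains and is immobilised on nitrocellulose. By the time patient IgA arrives overnight, it offers mainly linear epitopes and any local structure that has refolded. That change can lose reactivity dependent on the native trimer, but it is unlikely to create reactivity confined to patients.

The ectodomain also has neighbours on the strip, and IgA might bind a calf or host-cell protein instead. Antibodies to bovine proteins do occur in people. To explain this result, however, the contaminant would have to migrate level with the ectodomain and be recognised by about ten of twenty patients but none of twenty healthy donors. Dietary antibodies should appear in both groups, and the obvious bovine targets, albumin and reduced IgG chains, run well below 120 kDa. Direct binding of the conjugate would also mark the healthy strips. A disease-associated contaminant at precisely this position is much less likely than BP180, an established target in IgA pemphigoid. Strips made from mock-transfected medium would be an inexpensive confirmation.

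The reasonable conclusion is that about half of these patients have circulating IgA that recognises the 120 kDa BP180 ectodomain, through epitopes available after reduction and denaturation, and that this reactivity is undetectable in the healthy donors at 1:50. The blot does not map those epitopes or show that the antibodies cause blistering. The negative patients may still have weaker antibodies, antibodies requiring native BP180, or antibodies to other antigens.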